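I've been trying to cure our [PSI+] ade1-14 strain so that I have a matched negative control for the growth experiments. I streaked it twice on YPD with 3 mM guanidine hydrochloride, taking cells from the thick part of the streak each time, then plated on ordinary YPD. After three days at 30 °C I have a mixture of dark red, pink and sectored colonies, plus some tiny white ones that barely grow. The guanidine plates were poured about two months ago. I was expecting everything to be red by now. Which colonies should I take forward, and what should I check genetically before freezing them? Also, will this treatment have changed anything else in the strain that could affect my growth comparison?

Take three or four well-grown, uniformly dark red colonies. Skip the pink and sectored ones, which probably retain [PSI+], and the tiny white ones, which are likely petites.

The mixture is unsurprising. Guanidine cures by diluting out prion seeds as cells divide, and cells in the thick streak divide little. That is likelier than plate age. If you need another round, passage single colonies on fresh 3 to 5 mM plates.

Before freezing:

1. Restreak on YPD and confirm that every colony stays red. A night at 4 °C deepens the color.
2. Confirm no growth without adenine, alongside the parent.
3. Patch on YP glycerol to exclude petites, which guanidine induces.
4. Check mating type and auxotrophic markers.
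5. For genetic confirmation, cross to a [psi-] ade1-14 tester. The diploid should be red and Ade-.

Guanidine also cures other Hsp104-dependent prions, notably [PIN+], so your isolates may differ from the parent by two prions. Check both parent and isolates with Rnq1-GFP foci or an Rnq1 sedimentation blot. If they differ, transient Hsp104 overexpression in the parent usually removes [PSI+] while sparing [PIN+].

Freeze at least three isolates and use them all in the growth comparison, so a stray mutation can't masquerade as a prion effect. Add extra adenine, around 100 mg/L, because adenine limitation and red pigment otherwise handicap the cured cells.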